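An immunologist naturally assumes that fading antibody staining means less protein. In cultured human T cells, however, surface staining for the receptor TIM-3 can decline while the total rises. Older cultures keep much of it inside, beyond the reach of antibodies applied to intact cells.

A protein chemist may similarly trust a long digestion. But proteins aggregated on silica beads yield fewer identifications overnight at room temperature than with a rapid, heated protocol, possibly because they stay buried. Both workers risk taking the exposed fraction for the whole.

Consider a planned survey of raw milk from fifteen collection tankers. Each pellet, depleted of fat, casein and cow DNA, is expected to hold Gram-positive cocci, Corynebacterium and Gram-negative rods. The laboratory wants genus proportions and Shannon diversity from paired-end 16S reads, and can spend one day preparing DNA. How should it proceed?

When targets are unequally sheltered, the exposed ones dominate the measurement. Here the bacterial wall replaces the T-cell membrane or protein aggregate, and DNA is the sheltered target. Some walls probably resist even forceful bead-beating, which can leave Staphylococcus, Streptococcus and diversity understated while amplicon yield looks normal. Unlike a single receptor, though, a community must be recovered in proportion, so the harshest treatment is not automatically best.

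Treat pellets with lysozyme and 100 U mutanolysin (37 °C, 30 minutes), then 10 µL of 12.5 mg/mL proteinase K (55 °C, 30 minutes). Heat for ten minutes at 70 °C, beat, and purify on a column. The advantage is not seen everywhere, so verify it against undigested replicates. To set the beater, try gentle and hard programmes on a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium, and retain the one that departs least from the known proportions.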